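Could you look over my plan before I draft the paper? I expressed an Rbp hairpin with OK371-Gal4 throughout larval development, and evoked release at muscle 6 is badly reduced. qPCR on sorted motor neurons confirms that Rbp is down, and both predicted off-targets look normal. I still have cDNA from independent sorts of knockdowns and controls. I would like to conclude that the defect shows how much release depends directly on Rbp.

Spend that cDNA on unc-13 first, followed by cac and Rim. Rbp RNAi can halve unc-13 mRNA and remove nearly as much synaptic Unc-13A as an unc-13 hairpin does. That alone could impair release, and sequence-based predictions would not flag it.

1. Match controls for driver, transgenes and insertion site, ideally with a non-targeting hairpin. Check reporter and Dicer-2 transcripts if you use those transgenes.

2. Run an unc-13 knockdown through the same panel as a benchmark.

3. Calculate E^(control Ct − knockdown Ct), where E is amplification per cycle. Divide by the geometric mean of the corresponding αTub84B and EF1α values.

4. Use enough sorts to resolve a 30–50% drop. Call a partner preserved only when its confidence interval excludes meaningful loss.

5. Confirm decreases by summing partner immunofluorescence within each Brp-marked active zone.

If partners fall, describe a combined perturbation. A non-overlapping hairpin helps distinguish biological coupling from off-target silencing. How much of the defect comes from Unc-13 loss is unsettled, so restore it before claiming a share for Rbp.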